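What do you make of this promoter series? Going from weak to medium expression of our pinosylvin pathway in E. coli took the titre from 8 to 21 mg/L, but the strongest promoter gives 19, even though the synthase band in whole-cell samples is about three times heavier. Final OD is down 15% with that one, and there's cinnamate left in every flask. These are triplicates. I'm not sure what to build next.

Synthase expression has probably stopped being limiting, and my bet is malonyl-CoA supply. Treat 19 and 21 as a plateau and keep the medium promoter. Before building, check these in order:

- Add cerulenin after induction, at about 20, 50 and 100 µM. It can also inhibit the synthase, so a negative result is inconclusive. If titre rises, build in fabF CRISPRi or modest acetyl-CoA carboxylase expression. MatBC with malonate feeding is a good alternative.
- Leftover cinnamate also fits a slow CoA ligase. If cerulenin does nothing, raise ligase expression alone or use one that prefers cinnamate.
- Compare soluble and pellet fractions, since that heavier band could be aggregate. If so, induce at 20 to 25°C.

If you must start cloning now, choose the malonyl-CoA module on a compatible plasmid, so you can test it across your existing series.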